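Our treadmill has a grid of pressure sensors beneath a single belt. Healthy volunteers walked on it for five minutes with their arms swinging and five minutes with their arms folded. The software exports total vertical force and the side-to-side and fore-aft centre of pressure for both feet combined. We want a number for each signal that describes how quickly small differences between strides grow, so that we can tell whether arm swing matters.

Give each signal its own fitting interval, set by the height of its divergence curve. The reason follows from how that curve arises.

Two nearly identical walking states begin a distance d(0) apart. If separation grows roughly exponentially, ln d(t) ≈ ln d(0) + λt. Walking is bounded, so growth eventually stalls. If the logarithm climbs by R over a time T, the slope of the rise is about R/T. A window much longer than T dilutes this with plateau, while a much shorter one samples a fragment.

Nothing here makes T equal to the waveform's period. On a force-plate treadmill, it is roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side centre of pressure, and longer for fore-aft, although that repeats every step. Your grid measures the same quantities, but these timings rest on limited visual evidence, so confirm them as you go.

1. Spline-resample 150 unfiltered strides per trial to 200 points per stride.
2. Delay-embed each signal at its first mutual information minimum. Find the dimension, typically five, by false nearest neighbours.
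3. Match each point to its nearest neighbour in another cycle. Average the natural logarithms of their distances t strides later to obtain y(t), continuing until it flattens.
4. Calculate R = max(y) − y(0). Changing units adds a constant to y, so measure both thresholds from the starting value: y(0) + 0.1R and y(0) + 0.9R.
5. Regress y on t between their first crossings. The slope is λ per stride.
6. Overlay the lines on the curves, then vary the thresholds and curve length, since ripples make endpoints influential.
7. Compare arm conditions, testing speed as a covariate.

This rule fails if a slow climb supplies most of R, and it has no proven reliability advantage. Supply step or stride fits too when comparing with published values.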